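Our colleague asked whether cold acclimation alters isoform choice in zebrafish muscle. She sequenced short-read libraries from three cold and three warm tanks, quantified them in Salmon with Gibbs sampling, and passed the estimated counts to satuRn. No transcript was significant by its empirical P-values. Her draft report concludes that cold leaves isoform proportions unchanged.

The conclusion is premature, since satuRn rarely detects much with three to five replicates. Her input was right: dividing counts by quantification overdispersion degrades satuRn's ranking and scarcely improves DRIMSeq. It does benefit edgeR, limma and DEXSeq, by removing excess variance from ambiguous reads.

She should load the results with catchSalmon, divide each transcript's counts by its Overdispersion value, filter, normalize, and run glmQLFit followed by diffSplice (edgeR 4.6 onward). This is considerably more powerful and holds its false discovery rate. Experience elsewhere is mixed, so she should verify that division raises the prior degrees of freedom.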